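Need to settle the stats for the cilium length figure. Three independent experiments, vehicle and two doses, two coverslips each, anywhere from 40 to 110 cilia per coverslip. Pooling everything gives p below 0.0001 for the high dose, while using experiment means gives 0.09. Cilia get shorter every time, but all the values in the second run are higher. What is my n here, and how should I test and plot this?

Your n is 3, the number of independent experiments. Cilia and coverslips are subsamples, so the pooled p value greatly overstates your evidence. However, if the 0.09 came from an unpaired test, it's probably too pessimistic, because it treats the high second run as noise. You need to compare treatments within each experiment.

1. Average the cilia on each coverslip, then average the two coverslips, giving nine values.
2. Take logs if the effect looks proportional, which is a reasonable default for lengths. Decide this before seeing the new p value.
3. Run an ANOVA with treatment as the factor and experiment as a block. In Prism, that's repeated measures one-way ANOVA with each experiment on its own row. I'd assume sphericity, as three runs can't usefully assess it.
4. Use Dunnett's test to compare each dose with vehicle, and report the changes with 95% confidence intervals and exact p values.

A mixed model on individual cilia is a valid alternative, provided it includes experiment, experiment by treatment and coverslip terms, but it should give much the same answer. Avoid setting every vehicle to 100% and running an ordinary ANOVA, since that leaves the control with no variance.

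For the figure, use a SuperPlot. Show individual cilia as small, faint dots coloured by experiment, overlay the nine means as large symbols, and join each experiment's means with a line. Readers will see that the second run sits higher and that all three slope downwards. The legend could read: "n = 3 independent experiments, two coverslips per condition, 40 to 110 cilia per coverslip. Experiment means were compared by repeated measures ANOVA with Dunnett's test."

If your 0.09 was already from a matched test, report the consistent shortening with its uncertainty. If the claim is central to the paper, use these data to plan a fixed number of further experiments, which will help far more than measuring extra cilia.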